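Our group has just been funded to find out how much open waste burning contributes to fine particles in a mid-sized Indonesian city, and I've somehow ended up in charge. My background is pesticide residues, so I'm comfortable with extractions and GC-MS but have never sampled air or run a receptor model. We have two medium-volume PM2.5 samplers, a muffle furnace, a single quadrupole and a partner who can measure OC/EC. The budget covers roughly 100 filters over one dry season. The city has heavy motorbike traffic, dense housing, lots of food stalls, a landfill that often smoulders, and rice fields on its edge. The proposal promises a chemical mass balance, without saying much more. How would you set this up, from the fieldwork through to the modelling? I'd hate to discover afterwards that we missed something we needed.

Run residential and landfill-downwind sites simultaneously, collecting 35 samples each over 24 hours, every third day, including harvest. Reserve ten filters for blanks and twenty for source sampling, especially household and landfill fires, plus straw, grills and motorbikes, because local profiles matter most.

Use quartz baked at 550 °C, calibrate flows, log wind and freeze samples. Arrange weighing beforehand, ideally on parallel Teflon filters.

After punching for OC/EC, spike half with deuterated standards and extract in dichloromethane/methanol. Measure triphenylbenzene (your plastic burning marker), PAHs, hopanes and alkanes by SIM, silylating an aliquot for levoglucosan and cholesterol. Pilot five filters to check detection.

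Fit markers and EC in EPA CMB 8.2, borrowing profiles for diesel and cooking LPG (natural gas will do). LPG emits little OC, but omitting it can shift its PAHs onto waste burning and inflate your estimate, so check by rerunning without it. Convert apportioned OC using each source's PM2.5/OC ratio, and report the range across waste profiles.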